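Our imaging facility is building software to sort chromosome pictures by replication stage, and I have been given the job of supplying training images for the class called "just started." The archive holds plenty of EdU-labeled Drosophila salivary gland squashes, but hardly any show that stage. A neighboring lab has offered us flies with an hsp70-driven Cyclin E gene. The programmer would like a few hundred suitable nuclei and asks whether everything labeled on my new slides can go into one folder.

EdU marks a nucleus whether it began replicating five minutes ago or an hour ago. A slide therefore represents one stage only if its nuclei started together. A routine 37 °C shock would eventually label everything, but it would fill the folder with mixed stages, probably because cells emerge from the heat-induced transcription block at different times. At 35 °C, entry is compressed into roughly 20 minutes.

I will pick larvae on the verge of pupation, since younger ones would contribute their own endocycles. They will get 30 minutes at 35 °C and then rest at room temperature. Between 70 and 90 minutes into that rest, I will dissect, give the glands 7–10 minutes in 4 µM EdU in PBS, and fix at once.

The borrowed stock may keep a different schedule, so I will first sample at ten-minute steps from 60 to 100 minutes, with unheated larvae for comparison. I will also inspect each image before filing it. I want faint overall signal, a few dozen bright sites in open regions, and unlabeled compact bands.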